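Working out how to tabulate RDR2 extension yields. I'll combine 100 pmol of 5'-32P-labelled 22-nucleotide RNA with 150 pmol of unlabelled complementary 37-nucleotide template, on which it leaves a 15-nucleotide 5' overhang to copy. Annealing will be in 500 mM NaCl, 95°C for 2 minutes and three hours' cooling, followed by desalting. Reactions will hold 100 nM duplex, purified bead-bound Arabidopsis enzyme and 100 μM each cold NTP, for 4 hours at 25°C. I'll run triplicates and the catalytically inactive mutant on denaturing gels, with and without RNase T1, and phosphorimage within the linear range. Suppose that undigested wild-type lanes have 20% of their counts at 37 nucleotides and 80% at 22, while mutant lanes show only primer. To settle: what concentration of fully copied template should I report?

Each primer carries one 5' label and the NTPs are cold, so counts are proportional to molecules, with no length correction. Full extension adds 15 nucleotides to give 37, and the mutant lanes tie that extension to RDR2's active site.

Could free primer fold back or pair with itself and produce the same band? Template is in 1.5-fold excess, and slow cooling in 500 mM NaCl should put essentially all the primer into a 22-base-pair duplex that remains stable at 25°C after desalting. To account for this band, a fifth of the primer would have to escape annealing and also self-pair in just the register that yields 37 nucleotides. That is not a realistic contribution.

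The labelled primer therefore represents the 100 nM duplex, and each full-length product marks one template copied to its end. The spare template carries no labelled primer and does not enter the calculation. Using the undigested lanes, 0.20 × 100 nM gives 20 nM. Report 20 nM fully copied template by primer extension in 4 hours.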